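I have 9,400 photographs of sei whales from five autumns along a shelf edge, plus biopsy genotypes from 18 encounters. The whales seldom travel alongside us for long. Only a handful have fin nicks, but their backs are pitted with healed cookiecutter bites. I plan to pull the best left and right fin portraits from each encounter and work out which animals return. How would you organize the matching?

Widen your selection first, because fin portraits may omit your best evidence. A pit that looks flat from abeam can stand out on a whale angling away, probably because its hollow is shaded. Without that frame, a returning sei whale could pass for a newcomer.

Go back to the full sequences and save anything with legible fin or skin detail, however far off or slanted. For each whale in each surfacing, pick the best image of every body region from every available side and angle.

Judge scar images on two things: focus (excellent 1, moderate 4, poor 9) plus contrast (ideal 1, reasonable 3, poor 9). Totals up to 7 are good or excellent. Put angle and fin visibility in other columns, and never let them disqualify a scar image.

Tabulate view, mark type, location, and scar count. Have two people confirm each resighting, using several body marks, at least one conspicuous, wherever the fin is plain.

Support for angled views is only qualitative. Match some encounters with and without them, and check the identities against your genotypes.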